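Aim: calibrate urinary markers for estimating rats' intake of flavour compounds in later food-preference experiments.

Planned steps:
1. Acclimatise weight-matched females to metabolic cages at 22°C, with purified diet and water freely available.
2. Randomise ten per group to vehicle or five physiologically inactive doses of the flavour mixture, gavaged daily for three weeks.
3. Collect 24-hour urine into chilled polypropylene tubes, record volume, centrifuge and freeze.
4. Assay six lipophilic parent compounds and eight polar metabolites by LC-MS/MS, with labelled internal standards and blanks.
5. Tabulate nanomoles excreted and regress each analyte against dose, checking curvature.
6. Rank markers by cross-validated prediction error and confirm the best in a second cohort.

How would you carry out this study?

A marker could pass both cohorts here and still misjudge intake during a preference experiment, so I am looking for something the calibration holds steady that later use will not.

Urine flow stands out. Polar metabolites are generally poorly reabsorbed, so their daily output should follow the amount formed. Lipophilic parents can diffuse back across the renal tubule, leaving their urinary concentration tied to the free plasma concentration. Their excreted nanomoles then rise with urine volume, even at a fixed dose. Matched rats on one diet at one temperature may have similar enough volumes to hide this. Later, a moist, salty or sweet food could change water turnover and masquerade as a change in flavour intake. Internal standards would not notice, because the measurement itself would be correct.

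Gavage is the other shared condition. A bolus can saturate first-pass metabolism and let more parent through than the same dose eaten overnight. Checking curvature helps, but does not establish that the slope transfers to feeding.

I am less worried about binding to alpha-2u-globulin, which is mainly a male rat problem. Evaporation and adsorption on the cage funnel precede internal standard addition, but consistent losses enter the calibration, and erratic ones should lower a marker's ranking. The purified diet and vehicle group address background sources.

I would keep the first cohort as designed and make two changes. First, I would use the recorded volumes to test whether each analyte's output depends on flow at a given dose, and let concentration compete with amount in the ranking. Second, I would give the confirmation cohort known doses in fully eaten food portions spread across the night, adding water to half the animals' diet to vary urine flow, and retain only markers that predict well in both groups. I am fairly confident that flow threatens the parent compounds most, although the size of the bias is uncertain.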